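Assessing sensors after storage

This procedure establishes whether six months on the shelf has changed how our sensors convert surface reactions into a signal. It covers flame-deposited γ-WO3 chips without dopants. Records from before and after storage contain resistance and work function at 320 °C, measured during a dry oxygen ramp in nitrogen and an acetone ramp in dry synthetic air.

1. Screen both oxygen ramps for reversible increases in both signals and a straight plot of ln R against φ. These chips may give non-monotonic plots even when fresh. Adsorbed oxygen molecules are a suspected cause, on slim evidence.

2. Extract no slope from a ramp that fails, because arbitrary fits can mimic aging.

3. Obtain m for each acetone ramp from Δφ = mkT·ln(R/R_air), taking kT as 51 meV. Linearity can survive at fixed oxygen.

4. Where it does, compare those slopes against repeat scatter, since they track transduction better than a failed calibration.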